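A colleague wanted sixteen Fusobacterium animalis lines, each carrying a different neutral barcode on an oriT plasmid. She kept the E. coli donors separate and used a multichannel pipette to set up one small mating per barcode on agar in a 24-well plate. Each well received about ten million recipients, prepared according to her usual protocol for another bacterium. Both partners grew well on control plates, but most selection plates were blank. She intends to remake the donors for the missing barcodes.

Blank plates are expected here even with perfect donors. Untreated F. animalis produces 10^-8 to 10^-7 transconjugants per recipient, so each well should average only 0.1 to 1 transfer. She should improve the recipient preparation and enlarge the matings before rebuilding anything.

She can treat the whole recipient batch with 12% (vol/vol) ethanol for 15 minutes, wash it, and then dispense it onto the donors. This may roughly quadruple efficiency. If her borrowed protocol includes a 42°C shock, ethanol should replace it, since a stress that helps one organism may do little for another.

Ethanol alone will not fill every well. A 95% chance of obtaining all k lines takes about k × ln(20k) independent transfers, which is 92 here, or about six per well. That calls for 60 to 600 million untreated recipients per barcode, using larger spots if necessary.

The ethanol benefit is not established for every strain. She should include untreated portions of several cultures, count viable cells before and after exposure, and keep the treatment if it increases colonies per mating.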